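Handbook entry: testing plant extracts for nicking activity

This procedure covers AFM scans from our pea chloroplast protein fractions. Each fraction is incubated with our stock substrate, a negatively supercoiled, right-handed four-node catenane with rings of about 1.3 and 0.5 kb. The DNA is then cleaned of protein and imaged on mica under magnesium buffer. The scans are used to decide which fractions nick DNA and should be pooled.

The substrate's right-handed link matters here, because it induces positive writhe in the larger ring. Active fractions may therefore make the DNA look more bunched, and choosing the most open samples could select inactive ones.

1. Image unlinked supercoiled and nicked plasmids in the assay's imaging buffer. Magnesium deposition usually removes most plectonemic crossings, so intact DNA can appear relaxed.
2. If few crossings survive, expect nicking to raise clustering. Negative supercoiling opposes the positive loop, while a nicked ring can fold into it with the small ring around it.
3. Include untreated and deliberately nicked catenane standards. The reversal is established for just one geometry, so our substrate needs its own check.
4. Count crossing regions and emerging branches, and record open, clustered, taut, bow-tie and unclassified shapes. Keep untraceable molecules in the tally, because merged crossings carry much of the signal.
5. Pool fractions that approach the nicked standard, after confirming nicking on a gel. Shape alone does not prove strand breakage.
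6. Repeat the standards if you change to Ni²⁺, which preserves more writhe.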